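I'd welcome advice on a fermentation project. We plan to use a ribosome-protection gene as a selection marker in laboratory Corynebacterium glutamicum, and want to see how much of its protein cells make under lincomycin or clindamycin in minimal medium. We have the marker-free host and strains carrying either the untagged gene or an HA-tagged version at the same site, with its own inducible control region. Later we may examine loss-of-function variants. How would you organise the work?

Start by measuring minimum inhibitory concentrations (MICs) for all three strains on both drugs. Their chemical similarity doesn't let one stand in for the other. On Bacillus subtilis VmlR, a C-terminal His6 tag costs nothing against tiamulin and about eightfold against the related retapamulin. Your construct needs its own numbers, and they are cheap to get.

1. Set up replicated twofold dilutions side by side in your minimal medium. The marker-free host serves as the knockout. Cover concentrations from below its MIC to above the untagged strain's.

2. For each antibiotic, divide the untagged MIC by the tagged MIC to see what HA costs. Divide the tagged MIC by the host's to see how much protection is left. A loss could arise if the tag obstructs ribosome contact, or if it reduces the amount of protein, and these ratios won't separate the two.

3. Wherever the tagged strain lands in between, compare the marker's transcript induction in tagged and untagged cells at a few subinhibitory doses. Do this even when plenty of protection remains. If your protein damps its own induction by relieving stalled ribosomes, as VmlR likely does, a weakened version could accumulate to misleading levels.

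4. If the transcript responses match, run a dose series in the tagged strain, recording growth and taking a first blot at 30 minutes. Look for clear induction with nearly normal growth, separately for each antibiotic.

5. Judge variants made in the HA background against the unmutated HA strain. Using the untagged strain would count any damage from the tag as damage from the mutation.

If protection sinks close to the host's, induction differs, or your process needs full activity that the fusion lacks, try a different tag or position and repeat these comparisons. If the strain matches the untagged one on both drugs, or keeps clear protection with matching induction, take it forward into a pilot run.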